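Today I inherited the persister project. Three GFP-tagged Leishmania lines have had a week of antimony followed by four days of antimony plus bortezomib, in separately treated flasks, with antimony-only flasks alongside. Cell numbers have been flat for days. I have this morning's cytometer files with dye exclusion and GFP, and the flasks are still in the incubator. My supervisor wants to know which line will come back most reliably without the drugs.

Most people would pick the line with the most green, dye-excluding cells and assume it only needs time. But those signals show retained protein and intact membranes, which can outlast the ability to divide. My emptiest-looking line might recover best from a few competent cells.

I will wash every flask, controls included, and look weekly for motile, multiplying cells, confirming positives by passage. For each line and treatment, I will report flasks regrown over flasks followed at three weeks, with a binomial interval. Those fractions will decide my ranking, and I will keep the negatives for late recovery.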